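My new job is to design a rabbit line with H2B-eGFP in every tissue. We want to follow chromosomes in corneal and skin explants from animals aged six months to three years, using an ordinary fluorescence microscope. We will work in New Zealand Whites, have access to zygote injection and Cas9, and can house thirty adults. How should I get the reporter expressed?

My instinct is to take the strongest promoter available. But half of this reporter is a protein that cells actually use, and my animals must live with it for years. Oversupplying a component of the cell's machinery can carry a cost that emerges slowly, perhaps in tissues that no culture represents. Choosing by brightness would mean choosing the largest dose.

For me, that tempting choice is CAG. In pigs, CAG-H2B-eGFP can give healthy fibroblasts and normal newborns, followed by tremor, ataxia and degenerating axons at three to five months. Overexpression is the probable explanation, though unproven. Mice tolerate the reporter, and I can't tell which species rabbits will resemble. If it is the pig, I could approve the kits and lose them before they are old enough to use.

I only need enough light to see chromosomes, so I'll borrow the design that gives healthy breeding pigs at about half the CAG brightness: IRES-H2B-eGFP in the 3′ untranslated region of ACTB. My circular donor will have rabbit homology arms of about 1 kb, and no promoter, extra polyadenylation signal, drug marker or intact guide target. I'll verify both junctions and a wild-type allele with primers outside the arms, and maintain heterozygotes. Since pig results can't guarantee rabbit health, I'll watch founders and offspring walk and hop well into adulthood before filling the cages.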